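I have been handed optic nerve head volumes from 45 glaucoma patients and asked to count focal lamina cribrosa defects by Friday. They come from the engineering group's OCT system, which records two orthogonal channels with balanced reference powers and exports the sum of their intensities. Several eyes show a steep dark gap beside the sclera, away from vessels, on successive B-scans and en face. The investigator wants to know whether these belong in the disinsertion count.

I should count these gaps as disinsertions under the usual criteria and get on with the grading.

A steep band beside the sclera would give me pause on conventional OCT. That kind of instrument picks up only light matching its reference polarization, so scleral birefringence can darken an intact insertion over several slices. I would then need a polarization-independent view before calling the gap structural.

These exports already are that view. Adding the intensities of two orthogonal channels gives |E1|² + |E2|², so light shifted out of one channel is collected by the other. The mechanism that produces the false band is absent, and I have no reason to request rescans or attach a birefringence caveat.

What remains is ordinary care. I will make sure there is enough signal at laminar depth, follow each gap through adjacent slices, look above it for vessels or other tissue casting a shadow, and match its position en face. Gaps that pass go into the count, and my methods paragraph will state how the images were formed.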